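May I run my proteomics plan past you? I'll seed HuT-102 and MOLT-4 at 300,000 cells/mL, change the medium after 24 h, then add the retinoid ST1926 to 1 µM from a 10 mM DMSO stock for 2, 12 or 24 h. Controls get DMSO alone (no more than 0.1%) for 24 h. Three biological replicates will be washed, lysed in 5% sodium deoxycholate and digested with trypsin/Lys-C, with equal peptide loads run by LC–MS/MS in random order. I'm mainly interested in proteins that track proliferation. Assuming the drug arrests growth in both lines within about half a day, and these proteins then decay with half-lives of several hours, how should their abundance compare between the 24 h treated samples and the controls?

With equal peptide loads, the instrument reports each protein's share of the total protein. Having fewer cells in the treated flask will not itself lower the signal. Proliferation proteins must fall relative to the bulk proteome, which they should if they decay within hours while most cellular protein lasts much longer. If the drug had no effect on them, the ratios would sit near one.

A real decrease could be hidden if the controls also stopped cycling. DMSO is one possible cause, but it would have to produce substantial arrest to erase a severalfold difference, and 0.1% or less for 24 h is very unlikely to do that. Your 1:10,000 drug dilution gives 0.01% DMSO, so simply use that concentration in the controls.

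Crowding could also slow the controls, which are harvested 48 h after seeding. With rough doubling times of 24–40 h, they should reach about 0.7–1.2 million cells/mL, having received fresh medium halfway through. They should still be proliferating, and any mild slowing would only trim the contrast. The 24 h treated samples also share the controls' culture age and time since feeding, so this comparison is properly matched.

You should therefore see clearly lower abundance of proliferation proteins in the 24 h treated samples in both lines. Arrest at about 12 h leaves another 12 h for decay. Half-lives of four to six hours would leave roughly one-eighth to one-quarter of control abundance if synthesis stops, while an eight-hour half-life would leave about a third. Residual synthesis or later arrest would make the decrease smaller. Some scarce proteins may drop below detection, so consistent presence in controls and absence after treatment would fit the same result, although it would not give you a reliable fold change.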